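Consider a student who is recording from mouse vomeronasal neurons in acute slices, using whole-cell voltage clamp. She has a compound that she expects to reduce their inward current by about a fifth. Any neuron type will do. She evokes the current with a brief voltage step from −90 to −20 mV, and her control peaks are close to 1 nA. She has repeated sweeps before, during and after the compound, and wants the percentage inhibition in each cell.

Partial block is measurable only when the current lost stands well above the noise. That becomes a problem when you stimulate these neurons with diluted urine, which gives just a few picoamperes at −70 mV. You would then switch to 10 nM estradiol disulfate and screen for apical responders giving around 500 pA. But notice that our student evokes her current with voltage steps. A fifth of 1 nA is 200 pA, which is easily resolved. She should keep her protocol, calculate 1 − I(drug)/I(control) for each cell, and confirm recovery on washout.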